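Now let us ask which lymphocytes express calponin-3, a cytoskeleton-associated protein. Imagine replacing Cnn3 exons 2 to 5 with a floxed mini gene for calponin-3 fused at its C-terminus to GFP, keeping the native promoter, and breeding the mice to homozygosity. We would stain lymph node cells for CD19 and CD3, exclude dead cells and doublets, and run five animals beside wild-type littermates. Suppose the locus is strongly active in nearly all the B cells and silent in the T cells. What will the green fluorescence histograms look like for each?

A knock-in reporter of this kind is transcribed from the gene's own promoter, so cells make calponin-3–GFP where they would normally make calponin-3. The loxP sites merely allow later deletion, and without Cre the mini gene stays in place. GFP folds and fluoresces inside living cells, so we need no fixation or intracellular staining, and the cytometer collects its light whether the fusion is free in the cytoplasm or bound to actin. In homozygotes, both alleles contribute.

We might wonder whether a protein expressed at its native level will be bright enough to see above autofluorescence. That would matter for a weakly expressed gene, but here the locus is strongly active, and small resting lymphocytes have little green background. Excluding dead cells removes a source of spurious fluorescence, while excluding doublets keeps a T cell stuck to a green B cell from being counted as positive.

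In the CD19-positive, CD3-negative gate, we will therefore see essentially one peak, shifted clearly to the right of the wild-type B cell peak, with at most a small shoulder of negative cells. In the CD3-positive, CD19-negative gate, we will see one low peak lying over that of wild-type T cells, representing autofluorescence alone. The size of the B cell shift will vary a little among our five mice, but each should show the same pattern of green B cells and T cells at background.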